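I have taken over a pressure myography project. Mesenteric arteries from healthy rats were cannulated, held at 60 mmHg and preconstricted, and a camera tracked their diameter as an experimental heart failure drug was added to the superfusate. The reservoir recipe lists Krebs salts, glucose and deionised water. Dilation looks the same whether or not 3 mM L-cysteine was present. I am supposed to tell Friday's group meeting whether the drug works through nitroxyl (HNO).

A quick slide saying "no role for HNO" would treat a possibly blind assay as a true negative. I see no chelator in that recipe and no known donor among the runs. Under those conditions, millimolar cysteine added moments earlier can miss HNO, and measuring diameter does nothing to change the solution chemistry. On Friday I will show the recipe and call the result inconclusive.

My priority is a repeat with about 26 µM EDTA in both superfusate and lumen, which should let cysteine inhibit again. The idea is that copper otherwise oxidises HNO to nitric oxide (NO). That is unsettled, and the EDTA evidence covers a single donor in this vascular bed, so I need to check it on our rig.

I will therefore give matched segments either the drug or Angeli's salt, with or without 3 mM cysteine reaching the chamber five minutes beforehand. If we later study diabetic rats, they get their own Angeli's salt runs, because cysteine's performance can differ between groups.

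For NO, I will superfuse 100 µM hydroxocobalamin for 15 minutes before dosing, expecting DEA/NO to lose something like four- to eightfold in potency. Even if the drug is untouched, I still need the cysteine control. ODQ would reduce either species' effect, so it cannot help me choose.

I want the entire concentration range, since a smaller peak dilation counts just as a rightward shift does. I will take ΔpEC50 as control minus scavenger, express it as a fold shift of 10^ΔpEC50, and put confidence intervals on ΔpEC50 and the change in peak.

If cysteine spares both agents, my assay has failed. If it blunts Angeli's salt and spares the drug, that weighs against extracellular HNO. If it blunts both, I have support for HNO, short of proof, because cysteine might react with the drug directly.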